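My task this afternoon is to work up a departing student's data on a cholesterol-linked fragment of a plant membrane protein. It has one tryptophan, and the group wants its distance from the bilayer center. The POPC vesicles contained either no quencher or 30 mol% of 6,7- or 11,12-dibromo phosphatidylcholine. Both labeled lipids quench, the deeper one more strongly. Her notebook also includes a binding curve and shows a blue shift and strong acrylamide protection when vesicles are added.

A hasty verdict of "surface residue, depth unknown" would throw away a usable measurement. That caution belongs to anchored peptides quenched only by 16-doxyl-stearic acid, whose mobile, somewhat polar label probably visits the interface. These quenchers are bromines on phospholipid chains. They are nonpolar, have known average depths, and lack that tendency to snorkel. Both quench, and the rest of her notebook supports insertion, so I will do the ordinary parallax calculation.

First, I will subtract the appropriate vesicle blank from each spectrum and make sure peptide and total lipid concentrations match across samples.

Second, I will read all intensities at one wavelength and divide by the quencher-free value. That gives me F₁ for the shallow 6,7 label and F₂ for the deeper 11,12 label.

Third, I need the geometry. The shallow bromines sit about 11 Å from the bilayer center and the deeper ones about 6.5 Å from it. I will therefore use L₁ = 11 Å and a separation of d = 4.5 Å. The quencher density C is the labeled mole fraction divided by the area per lipid, or 0.30/(70 Å²).

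Fourth, I will calculate the distance from the center as z = L₁ + [−ln(F₁/F₂)/(πC) − d²]/(2d). Because the deeper label quenches more, F₁ exceeds F₂, and z must come out nearer the center than the midpoint between the labels. That gives me a quick check on my signs.

Finally, I will repeat the calculation for each preparation and report the mean and spread, along with the label positions I assumed. Chains and peptides fluctuate, so I will describe the answer as an approximate average depth. The figure can show the tryptophan among the acyl chains at that distance.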